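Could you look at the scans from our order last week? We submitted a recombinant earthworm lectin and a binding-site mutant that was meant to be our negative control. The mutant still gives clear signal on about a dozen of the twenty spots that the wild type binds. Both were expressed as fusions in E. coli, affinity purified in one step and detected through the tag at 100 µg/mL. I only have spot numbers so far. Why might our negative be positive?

My best bet is that the shared spots come from something both samples have in common, namely the tag or detection reagents. I can't see the scans here, so the first step is to get the spot map (the GAL file) and match your numbers to glycans. The eight or so spots lost in the mutant are your best candidates for true ligands.

If the tag is MBP and the shared spots are maltooligosaccharides or related glucans, you very likely have the answer. Add 10 mM maltotriose during binding and detection and try 1 mM in the washes, or cleave the tag. Maltose competes more weakly and can leave the longer chains positive. Antibodies can also bind glycans directly, in which case you should change the antibody or label the lectin itself.

If the shared spots resemble those bound only by the wild type, the mutant probably still binds sugar. At 100 µg/mL, a weakened site can give a strong signal, especially with a dimeric tag such as GST. Suspect this if it retains the wild type's brightest hits. Check for a second site too: the earthworm R-type lectin EW29 has two domains, and its C-terminal domain alone has two sugar-binding sites. If yours is related, each functional site needs mutating.

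Shared spots that are mostly charged or unrelated would point instead to sticky aggregates, which are common after one-step purification. Size exclusion should help with that.

One more run should separate these causes. Test both proteins at 1, 10 and 100 µg/mL, with wells for tag alone, detection reagents alone and each protein plus 100 mM competing sugar (lactose for a galactose binder). Scan them at the same nonsaturating settings. Signal in the controls identifies the tag or reagents, mutant signal removed by sugar indicates residual lectin activity, and anything left suggests stickiness. If the mutant stays positive, sugar-inhibited wild type plus tag alone makes a sound replacement control.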